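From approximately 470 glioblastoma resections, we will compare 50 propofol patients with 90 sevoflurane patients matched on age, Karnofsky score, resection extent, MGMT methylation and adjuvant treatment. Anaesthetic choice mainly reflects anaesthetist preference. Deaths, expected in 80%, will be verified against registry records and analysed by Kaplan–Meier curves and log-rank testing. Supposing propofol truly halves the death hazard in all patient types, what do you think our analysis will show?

Your analysis will very probably show clearly longer survival with propofol and a significant log-rank test. The Kaplan–Meier curves should separate, and if the hazard is roughly constant, median survival should approximately double. It would increase by somewhat less if the hazard rises with time.

Keeping only 140 of 470 patients raises the question of whether matching could hide or distort the effect. Distortion would require the benefit to differ between retained and discarded patients, or selection to depend on outcome. Here the hazard is halved in every patient type, and matching uses prognostic factors without reference to survival, so the retained patients carry the same benefit. The cost is precision, and enough remains.

With 80% mortality, you expect about 112 deaths. Given the 50 to 90 allocation, the standard error of the log hazard ratio is roughly 0.2, against a true effect of magnitude 0.69. That gives power of roughly 90% or slightly more at a two-sided 5% level. An estimate of 0.5 would have a 95% confidence interval of about 0.33 to 0.75. A chance miss is possible, but only about one time in ten.

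Matching on the major prognostic factors, together with allocation mainly by anaesthetist preference, leaves little reason to expect confounding strong enough to cancel so large an effect, and registry verification limits missed deaths. The design is adequate to detect the benefit you propose.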